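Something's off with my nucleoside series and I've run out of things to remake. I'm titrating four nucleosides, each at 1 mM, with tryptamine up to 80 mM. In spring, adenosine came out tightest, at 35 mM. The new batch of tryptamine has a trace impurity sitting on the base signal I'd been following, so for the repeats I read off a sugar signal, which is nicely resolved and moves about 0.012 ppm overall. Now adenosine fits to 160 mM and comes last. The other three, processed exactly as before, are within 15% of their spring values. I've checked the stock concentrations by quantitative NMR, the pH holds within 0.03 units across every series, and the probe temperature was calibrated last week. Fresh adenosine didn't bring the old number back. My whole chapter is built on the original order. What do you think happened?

I think the change of signal changed your answer, and the spring order is probably right. Protons on one molecule can give apparent Kd values different enough to reverse a ranking, and the extreme values often come from small or nearly linear shifts. Stacking with tryptamine moves base protons strongly, whereas your sugar signal moves only 0.012 ppm. At 80 mM tryptamine, a few thousandths of a ppm from medium effects or a moving reference is quite plausible. That would barely affect a large shift, but it can straighten a small curve enough to make binding look much weaker. The other three nucleosides reproducing also argues against a problem with the new batch itself.

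You can test this without making anything. Open the spring adenosine spectra and fit the same sugar signal. If it gives a weak or poorly defined Kd while the base signal in those very spectra gives 35 mM, you have your explanation. Check the referencing too, because DSS and TSP can associate with aromatic compounds and drift during a titration.

To rescue the repeats, try adenosine's other base proton, since H2 and H8 are unlikely both to be covered throughout, and compare it with the same proton in spring. You could also fit just the points where the original signal moves clear of the impurity, or subtract a spectrum of tryptamine alone at matching concentration. Failing that, recrystallise the tryptamine or buy another lot and repeat the one series, running a spectrum at 80 mM first. An impurity of only 1% is then nearly as concentrated as your nucleoside.

If the spring sugar signal instead gives a well-defined 35 mM, the samples really do differ, and that repeat with clean tryptamine becomes the deciding experiment.

For the chapter, fit every resolved CH signal separately for all four, and state each Kd and total shift change. Rank by one shared Kd per nucleoside, which favours the larger, more reliable shifts, but keep the values separate if large, saturating shifts conflict. Check that the order survives dropping each proton in turn, and name any proton it depends on. Shared fits are less certain for binding this weak, so confirm the key comparison by another technique if you can. Call the constants apparent, since tryptamine also stacks with itself at these concentrations. I wouldn't rewrite anything on the strength of the 160 mM.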